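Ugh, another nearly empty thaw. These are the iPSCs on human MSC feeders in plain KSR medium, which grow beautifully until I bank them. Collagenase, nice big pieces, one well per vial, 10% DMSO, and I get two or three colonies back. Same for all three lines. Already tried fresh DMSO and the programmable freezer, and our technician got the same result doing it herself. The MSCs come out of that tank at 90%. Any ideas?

My bet is those big pieces. On human MSC feeders without added bFGF, Accutase single cells can give more colonies per vial, even without ROCK inhibitor, probably because they far outnumber clumps and take up DMSO more evenly. Your checks make the DMSO, operator and tank unlikely culprits.

Dissociate with Accutase, strain, and freeze one well per vial in cold CryoStor CS10 or your usual mix. Thaw quickly, dilute dropwise, spin gently and plate onto day-old feeders. Keep bFGF out throughout recovery, as it can suppress attachment and survival on MSCs. You can also give 10 µM Y-27632 for an hour before harvest and 24 to 48 hours after thawing.

The gain is uncertain, so on one line, compare matched wells frozen as single cells and as clumps, counting undifferentiated colonies around day 12. Check pluripotency markers and karyotype, since single-cell handling can favour abnormal clones. If single cells disappoint, try clumps of 50 to 100 cells with inhibitor or vitrify hand-cut pieces, and keep the cultures going until a test thaw works.

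Use Y-27632 when thawing your existing vials, and give those plates two weeks before giving up.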